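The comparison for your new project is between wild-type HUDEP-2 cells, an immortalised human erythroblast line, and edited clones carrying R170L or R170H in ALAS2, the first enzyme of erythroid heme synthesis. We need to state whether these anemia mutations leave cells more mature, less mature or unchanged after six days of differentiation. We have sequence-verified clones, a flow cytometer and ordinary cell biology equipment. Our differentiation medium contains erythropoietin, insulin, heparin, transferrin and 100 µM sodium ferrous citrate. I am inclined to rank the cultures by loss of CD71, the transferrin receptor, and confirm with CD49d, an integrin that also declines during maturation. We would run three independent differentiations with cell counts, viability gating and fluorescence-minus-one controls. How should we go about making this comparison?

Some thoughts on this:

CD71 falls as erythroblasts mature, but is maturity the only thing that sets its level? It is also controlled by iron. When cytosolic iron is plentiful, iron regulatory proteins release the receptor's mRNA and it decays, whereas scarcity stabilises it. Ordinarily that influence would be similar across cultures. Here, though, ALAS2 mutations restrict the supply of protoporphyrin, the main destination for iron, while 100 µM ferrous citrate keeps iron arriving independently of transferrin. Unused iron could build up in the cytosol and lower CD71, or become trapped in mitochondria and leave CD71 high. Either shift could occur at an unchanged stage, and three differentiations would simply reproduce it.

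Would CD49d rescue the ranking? Only if the mutation left its relationship to stage intact. Heme influences both transcription and translation in erythroblasts, so even an integrin might shift, and agreement between the markers could reflect one shared disturbance. That is as far as deduction takes me. It took experiments to show that both markers can fall while the cells remain less mature, although the evidence is narrow and iron loading is only a suspected cause.

What shows stage more directly? Cell size and nuclear condensation do, and a stained slide from each flow sample would expose any disagreement. Cytoplasmic colour would be unsafe, since it depends on hemoglobin.

I would call the direction from May-Grünwald-Giemsa cytospins of all three day-six differentiations, scored blind on size and nuclear features. As a check, I would bypass ALAS2 with 1 mM 5-aminolevulinic acid during differentiation and see whether the stage distribution returns towards wild type. I am confident that morphology is the safer guide, even if both markers point the other way.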